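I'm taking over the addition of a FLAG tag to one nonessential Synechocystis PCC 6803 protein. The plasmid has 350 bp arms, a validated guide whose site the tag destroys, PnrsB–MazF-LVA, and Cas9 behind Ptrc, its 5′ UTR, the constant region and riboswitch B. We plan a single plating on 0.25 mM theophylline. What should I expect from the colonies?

A tightly restrained nuclease and twenty-odd chromosomes make me pause. Suppressing background can also suppress the induced activity needed to finish a job. That is probably what goes wrong with PconII editors, where I'd expect few edited clones.

For that to happen, though, the induced supply has to be inadequate. This cassette already combines the strong promoter, complete leader and tight switch that work in this organism. A single small insertion is well within its range, so I have no reason to redesign it or book extra rounds.

I expect plenty of uninduced transformants, heavy killing on theophylline, and fully tagged clones among the survivors. I'll genotype green colonies at 10–14 days as planned, then cure on nickel, where roughly a quarter to three quarters should lose the plasmid.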